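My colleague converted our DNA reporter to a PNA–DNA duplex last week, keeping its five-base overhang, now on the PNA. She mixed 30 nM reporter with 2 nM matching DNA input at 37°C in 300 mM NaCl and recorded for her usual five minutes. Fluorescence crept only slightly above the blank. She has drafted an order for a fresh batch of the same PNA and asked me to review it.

Traces like this arise when a sound but slow reporter is watched too briefly. All-DNA displacement levels off around six overhang bases, but displacement from PNA keeps accelerating through ten, and even then only approaches 10⁵ M⁻¹s⁻¹. An identical batch would probably behave identically. She should order a ten-base overhang. With excess reporter R, 90% signal takes 2.3/(kR), which at 30 nM means about 13 minutes optimistically, or 43 minutes at k = 3 × 10⁴ M⁻¹s⁻¹. Rates vary with sequence, so she should record for at least an hour and verify the endpoint independently.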